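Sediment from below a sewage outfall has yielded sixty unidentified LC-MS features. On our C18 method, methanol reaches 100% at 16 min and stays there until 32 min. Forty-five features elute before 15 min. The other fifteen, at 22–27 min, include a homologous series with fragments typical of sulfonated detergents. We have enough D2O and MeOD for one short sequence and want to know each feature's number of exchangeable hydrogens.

1. Open the fifteen late windows at 14 min and close them at 29 min. Deuterated eluents can pull surfactants with a polar head and long apolar tail out of the hold as much as ten minutes early, so reusing their times could waste the sequence. The late limit protects compounds that remain in place.
2. Allow the other forty-five about ±0.4 min, which usually suffices during a fast gradient.
3. List precursors for each plausible count n, adding 1.00628 times (n+1) for [M+D]⁺ or times (n−1) for [M−D]⁻. Listing them matters because about half the signal is typically lost.
4. Begin with standards, late detergents included, and plot their deuterated against normal times. Adjust gradient and hold windows separately, since large shifts have little verification across columns or matrices.
5. Seek the series first at 16–19 min, where it may be compressed into sharp peaks.
6. Require matching accurate masses, related fragments and coherent homologue movement. Take counts from precursors, because fragments can acquire deuterium in the collision cell.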